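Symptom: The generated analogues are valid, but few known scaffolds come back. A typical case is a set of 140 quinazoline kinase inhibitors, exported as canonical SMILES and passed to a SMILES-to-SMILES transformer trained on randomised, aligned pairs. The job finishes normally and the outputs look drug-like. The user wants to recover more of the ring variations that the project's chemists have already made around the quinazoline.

Aligned training pairs often begin with identical tokens, so a left-to-right decoder probably learns to copy first and edit afterwards. A canonical string that starts in a side chain therefore shelters that chain and puts the quinazoline at risk.

The main fix is to move the quinazoline to the front. Find its atoms by substructure match, permute the numbering many times with RenumberAtoms, and write each version with canonical=False. Use _smilesAtomOutputOrder to select, for each inhibitor, a string that starts in the core and completes it earliest. Setting the root alone does not ensure this.

For a smaller extra benefit, preload the decoder with those opening core tokens, provided they leave your substitution sites free. Draw several thousand samples per inhibitor at temperature 1.2.

The fix has little testing behind it, so verify it on a subset. For each input, divide the distinct known Bemis–Murcko scaffolds recovered by the number known, excluding its own from both counts. The average should rise along with core retention. Do not apply this to a model trained only on canonical SMILES, where it can lower recall.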